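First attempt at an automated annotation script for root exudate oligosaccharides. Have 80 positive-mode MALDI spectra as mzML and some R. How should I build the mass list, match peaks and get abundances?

I'd use MALDIquant with MALDIquantForeign, tuning on five spectra before running all 80.

Build the list with expand.grid over residue counts, using hexose 162.0528, pentose 132.0423, deoxyhexose 146.0579 and hexuronic acid 176.0321, with optional acetyl 42.0106 and methyl 14.0157. Add 18.0106 for water, then 22.9892 for sodium or 38.9632 for potassium. Start with DP 3 to 15 and plausible compositions only, because an oversized list matches almost anything.

Load profile spectra with importMzMl, smooth lightly, use removeBaseline with SNIP, then detectPeaks at a signal-to-noise ratio of 5. For reflector data, keep monoisotopic peaks, recalibrate on known ions and match within about 20 to 50 ppm. For linear data, use average masses and roughly 0.5 Da. Keep every candidate with its error, favour those in a series, and flag peaks found in matrix or medium blanks.

Sum the adduct intensities for each composition, keeping ambiguous peaks separate, divide by the total assigned signal per spectrum, and average technical replicates. That gives relative profiles, while comparing amounts needs an internal standard.

The main trap is a peak 16 Da above a sodium adduct. It could be the potassium adduct (+15.974), a hexose replacing a deoxyhexose (+15.995) or possibly an oxidised form (also +15.995), and routine MALDI can't resolve these. Flag those pairs, count each peak once, and respot important ones with sodium salt, which should shrink a potassium peak. If it persists, use negative-mode LC-MS/MS, where a cross-ring loss of 136 instead of 120 indicates an oxidised reducing-end hexose. A maltodextrin spectrum makes a good test of the whole script.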